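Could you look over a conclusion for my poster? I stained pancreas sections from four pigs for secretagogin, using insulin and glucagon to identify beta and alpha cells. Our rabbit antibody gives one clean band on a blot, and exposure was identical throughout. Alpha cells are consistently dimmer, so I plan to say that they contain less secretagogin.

The usual practice is to read dimmer as less, but even a specific antibody may reach its epitope less easily in one cell type. More pigs would simply repeat that error. How often this happens is unknown, so test it.

Co-stain several pancreases with a secretagogin antibody from another host, preferably recognizing another epitope. Calculate each antibody's background-subtracted alpha-to-beta ratio per pig. Keep your claim if both show alpha cells lower and differ little relative to that gap. Otherwise, name your reagent, write "less intensely labeled," and note that detection may explain it.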